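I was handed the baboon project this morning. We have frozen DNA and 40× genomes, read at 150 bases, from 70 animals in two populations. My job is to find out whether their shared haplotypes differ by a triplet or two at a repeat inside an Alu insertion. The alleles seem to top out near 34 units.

That is 102 bases, which fits in a read, but how many reads would cross it and anchor in Alu sequence? Very few would. I could miscall most long-allele carriers, some as convincing homozygotes. I don't know the rate in baboons, but I can't afford that risk. I'll take SNP haplotypes from the genomes and sequence long-range amplicons deeply by nanopore for all 70. Basecalling bias could rival the difference I'm after, whatever the depth, so I'll fix one model and get capillary sizes on a subset before claiming exact counts.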